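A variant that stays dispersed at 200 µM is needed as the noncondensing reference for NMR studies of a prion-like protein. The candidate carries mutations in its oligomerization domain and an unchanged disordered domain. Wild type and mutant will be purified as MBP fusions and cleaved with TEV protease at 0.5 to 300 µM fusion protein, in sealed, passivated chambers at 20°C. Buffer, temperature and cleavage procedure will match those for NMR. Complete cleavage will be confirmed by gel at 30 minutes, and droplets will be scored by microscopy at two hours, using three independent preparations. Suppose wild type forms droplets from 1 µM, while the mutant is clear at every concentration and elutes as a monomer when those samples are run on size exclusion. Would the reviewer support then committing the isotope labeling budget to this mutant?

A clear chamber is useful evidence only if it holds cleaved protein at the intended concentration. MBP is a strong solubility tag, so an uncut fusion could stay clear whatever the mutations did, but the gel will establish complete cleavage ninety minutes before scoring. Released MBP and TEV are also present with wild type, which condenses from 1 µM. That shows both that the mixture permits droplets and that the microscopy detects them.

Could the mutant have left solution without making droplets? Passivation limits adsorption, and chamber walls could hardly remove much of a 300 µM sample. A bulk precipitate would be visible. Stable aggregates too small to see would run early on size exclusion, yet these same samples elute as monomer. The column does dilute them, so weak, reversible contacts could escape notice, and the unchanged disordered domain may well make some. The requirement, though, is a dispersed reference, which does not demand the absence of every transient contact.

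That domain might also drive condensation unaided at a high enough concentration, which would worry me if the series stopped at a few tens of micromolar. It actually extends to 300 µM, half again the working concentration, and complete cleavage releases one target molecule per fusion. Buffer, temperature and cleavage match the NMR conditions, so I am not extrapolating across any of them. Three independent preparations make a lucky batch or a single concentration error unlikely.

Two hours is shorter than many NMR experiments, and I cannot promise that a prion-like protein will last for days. That gap matters especially for this mutant. Oligomerization presumably helps gather the disordered domains into the first nucleus of a droplet, so losing it might delay condensation while leaving those domains sticky enough to separate at 200 µM. Would any of the planned measurements distinguish a delay from true solubility? Before nucleation, nearly all the protein could be monomeric, so the microscopy and the column would look the same either way. The gel shows only that the tag is off.

Reasoning leaves that risk open without giving it a timescale. Limited experimental evidence suggests that such proteins can lag by roughly half a day, even when cleavage takes half an hour, though slow nucleation is only the likely explanation. A similar lag here would turn the noncondensing reference into a condensing sample during its first overnight run.

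I would hold the budget and leave the cleaved mutant and wild type in their sealed chambers at 20°C, rescoring them together after at least 12 hours and again after the full NMR duration. My support would depend on the mutant still being dispersed at the working concentration at that last inspection.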